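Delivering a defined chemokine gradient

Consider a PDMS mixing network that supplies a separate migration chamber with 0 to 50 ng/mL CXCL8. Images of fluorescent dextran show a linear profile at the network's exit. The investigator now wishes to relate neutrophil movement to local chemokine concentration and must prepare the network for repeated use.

Dextran cannot reveal protein lost to walls. The phosphorylcholine (MPC) copolymer Lipidure-CM5206 reduces this loss, but its solvent is decisive. Deposited from ethanol alone, it can leave PDMS about as adsorptive as before. Instead, working under fume extraction, fill the network with 0.5 wt% polymer in one volume of ethanol to nine of chloroform, drain it and dry it thoroughly. Temporary swelling probably traps the chains, explaining why protection persists through ethanol cleaning and heat sterilisation. Evidence is narrow, so confirm that fluorescent albumin stains coated walls less than bare ones.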